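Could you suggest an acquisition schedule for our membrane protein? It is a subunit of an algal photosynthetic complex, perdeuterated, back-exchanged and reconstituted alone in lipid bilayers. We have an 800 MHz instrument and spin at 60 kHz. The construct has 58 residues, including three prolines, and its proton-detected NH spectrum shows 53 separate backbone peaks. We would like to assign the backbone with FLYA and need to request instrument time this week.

The usual schedule is six carbon-matching 3Ds, whose weakness is that carbon shifts are grouped only by their amide peak. In proteins approaching 30 kDa, overlapping amides and numerous candidate neighbors can defeat that scheme, making an extra 4D or nitrogen-linking pair worth booking. Your 58-residue chain, however, gives a separate peak for nearly every amide. The grouping will be clear, so use the ordinary set.

Begin with (H)CANH, and run brief trials of the less sensitive experiments to set their durations. Then collect (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. Matching CA, CB and CO together should usually single out the neighbor in so short a chain.

Give FLYA the six peak lists with tolerances of 0.07 ppm for protons and 0.4 ppm for carbon and nitrogen. Use ten runs, a population of 50 and 15,000 iterations, and accept shifts on which at least eight runs agree. Confirm each stretch in the spectra and close what gaps you can manually. Request time for those six experiments only.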